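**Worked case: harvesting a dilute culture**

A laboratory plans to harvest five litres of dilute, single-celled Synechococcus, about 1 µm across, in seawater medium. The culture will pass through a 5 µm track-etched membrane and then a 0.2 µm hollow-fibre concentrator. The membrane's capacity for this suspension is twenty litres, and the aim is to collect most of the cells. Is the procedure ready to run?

Clogging is the obvious concern, but the batch uses only a quarter of the membrane's capacity.

A subtler question arises because material is removed before the harvest is collected. A step meant to stop large contaminants can also withhold the target, if it offers some other way of holding on to it. Polymer cartridges do this even at a 20 µm rating, where a third or more of 1 µm cells can go missing. The probable explanation is capture within a thick mat of fibres.

This prefilter, however, is a thin sheet pierced by discrete holes, each about five times the width of a cell. Free Synechococcus cells pass it well, and recovery after concentration is typically above 90%. The need for a much coarser rating belongs to fibrous cartridges and does not transfer to this membrane. Keep the 5 µm sheet, filter the five litres and concentrate as planned.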